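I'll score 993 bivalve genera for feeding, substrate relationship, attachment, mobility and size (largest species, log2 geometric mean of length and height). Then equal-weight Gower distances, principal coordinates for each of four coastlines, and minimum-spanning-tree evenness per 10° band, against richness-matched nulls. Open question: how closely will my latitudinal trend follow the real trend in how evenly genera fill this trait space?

Gower distance averages the differences across the five traits. A mismatch in one unordered category contributes 0.2, while size contributes up to 0.2 in proportion to its range. Genera therefore form clusters sharing a mode of life, strung out by size within each cluster. Principal coordinates place these in Euclidean space, and the evenness index measures how similar the branch lengths are in the shortest tree joining them. Many short branches within crowded clusters, with a few long ones between clusters, give low evenness.

Could the poleward fall in genus number create a trend by itself? It could affect the raw index, because thinning a clustered fauna removes short branches first. However, richness-matched draws from the same coastline's pool undergo the same thinning and share the same category structure. The raw values describe how evenly the genera are spaced, and departures from the null show whether that spacing differs from what genus number alone would give. The design already separates these two things.

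Separate ordinations should also matter little. The tree depends on distances, so rotating or flipping axes changes nothing, and all bands on a coast share one space. With enough axes retained to reproduce the Gower distances, the ordering of bands should be largely preserved. Using the largest species shifts some genera along the size axis, but on a log scale spanning roughly eight to ten doublings, a twofold size difference amounts to only about 0.02–0.025. That alters spacing within clusters while leaving the contrast with between-cluster branches intact, and it is part of how this space is defined.

My trend should therefore follow the real one closely in direction and broad shape, for these genera and traits. Individual polar bands will be noisier because they contain fewer branches. I'll plot raw evenness against latitude with the null envelope for each coast, and compare the shapes of those trends across coasts.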